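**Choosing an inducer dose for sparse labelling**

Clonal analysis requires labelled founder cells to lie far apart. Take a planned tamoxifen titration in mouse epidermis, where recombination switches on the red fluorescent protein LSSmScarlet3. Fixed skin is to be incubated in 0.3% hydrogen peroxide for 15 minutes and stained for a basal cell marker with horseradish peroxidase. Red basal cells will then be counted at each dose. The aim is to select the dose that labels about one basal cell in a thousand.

The tempting procedure is to plot the counts and read off the dose. This assumes that staining leaves labelled cells detectable. Yet purified LSSmScarlet3 in buffer goes dark after exactly this peroxide treatment. The extent of any loss in fixed skin has not been pinned down. If it is substantial, labelling will look sparser than it is, the chosen dose will be too high, and neighbouring clones will merge in the later experiment. Treating every sample alike does not remove such an error.

Validate the count before drawing the curve. Record fields in two spare pieces of fixed skin. Expose one to peroxide and the other to buffer for equal times, wash, and record the same cells under identical conditions. For each piece, express background-corrected brightness as a fraction of its initial value, and recount the cells.

Equal retention permits the block, with one confirmation through the complete stain. Greater loss in peroxide calls for trying a peroxide-free stain with a far-red secondary antibody first. Where blocking is unavoidable, choose the dose from reporter images taken beforehand and aligned with the stain.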